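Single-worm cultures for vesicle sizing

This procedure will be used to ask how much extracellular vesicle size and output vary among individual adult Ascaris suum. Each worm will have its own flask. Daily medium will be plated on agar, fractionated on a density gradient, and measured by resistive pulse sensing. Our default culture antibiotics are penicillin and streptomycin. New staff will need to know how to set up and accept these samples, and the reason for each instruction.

Include ciprofloxacin in every flask, and test each flask's daily medium specifically for mycoplasma.

1. Prepare 0.9% saline containing 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Our default pair falls short because mycoplasma lack penicillin's target, the cell wall, and frequently withstand streptomycin. Ciprofloxacin inhibits their DNA replication. Those drug actions are well understood. The need for ciprofloxacin in Ascaris cultures, however, has been reported only in passing.

2. Give each worm four washes of 15 minutes followed by three of one hour, at 37 °C, replacing the solution every time. Washing and medicated culture together give consistently negative harvests. The share due to washing is unknown, so retain both.

3. Transfer to RPMI-1640 with 5 µg/mL ciprofloxacin, 100 U/mL penicillin, 100 µg/mL streptomycin and 0.625 µg/mL amphotericin B, at 37 °C under 5% CO2. Whether these drugs affect worms or vesicles is unsettled. You can compare cultures with and without ciprofloxacin, but a difference suggests a direct drug effect only if both pass the contamination tests.

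4. Replace the medium daily and end the culture after day three. The worms begin deteriorating on day four.

5. Run an enzymatic luminescence mycoplasma assay, with controls, beside each agar plate. This step decides whether a sample is usable. Mycoplasma rarely produce turbidity or colonies on routine agar, and endotoxin assays do not register them. They are known to enter vesicle fractions, so the gradient is no safeguard. How much they would alter our particle measurements has not been determined.

6. Quarantine any positive harvest and confirm it by PCR, because its particles cannot all be credited to the worm. Try the complete procedure on a fresh worm and test again.

7. When the plate is clear, the assay is negative and its controls work, accept that sample for sizing and continue daily testing.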